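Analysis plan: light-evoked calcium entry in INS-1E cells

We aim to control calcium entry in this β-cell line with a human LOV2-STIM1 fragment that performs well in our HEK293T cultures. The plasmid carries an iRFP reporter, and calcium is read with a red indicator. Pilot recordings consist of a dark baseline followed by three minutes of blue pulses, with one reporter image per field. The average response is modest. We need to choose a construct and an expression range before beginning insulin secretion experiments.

We will measure how response depends on expression before setting any brightness gate. A STIM1 actuator that uses endogenous Orai can produce less calcium entry at higher expression, despite near-uniform success in HEK293T. Keeping only bright cells or raising the DNA dose could therefore lead us to discard a working tool.

1. We will compare the actuator alone with the actuator plus human Orai1 on one transcript. Fly Orai will not be substituted, because the partners must match in species.
2. We will include the full reporter range, retaining barely positive cells and nonresponders.
3. F0 will be the background-subtracted signal before any blue light. Any Fura-2 follow-up will use only the first ratio frame as rest, since ultraviolet excitation activates LOV2.
4. The response will be (F − F0)/F0 at 100 seconds. Any adjustment based on pilot time courses will be fixed before comparing constructs.
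5. The primary analysis will plot response against iRFP brightness for each construct and transfection. We will inspect the shape and use a two-sided Spearman test. We anticipate a negative slope for the actuator alone.
6. We will also plot resting signal against brightness, because a high F0 reduces normalized responses. Nuclear NFAT in cells fixed in darkness will provide a separate check for leak.
7. If the slope is negative, we will adopt co-expression at a modest dose, provided it restores responses in bright cells. Strong responses with a flat slope will count as success. Lower actuator expression will be the fallback, and the choice for any question about native Orai.

Evidence for the inverse relationship is limited to one β-cell line and a non-ratiometric readout, and its mechanism is untested. We will therefore estimate its direction and steepness in INS-1E ourselves and will not extend the conclusion to primary islets.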